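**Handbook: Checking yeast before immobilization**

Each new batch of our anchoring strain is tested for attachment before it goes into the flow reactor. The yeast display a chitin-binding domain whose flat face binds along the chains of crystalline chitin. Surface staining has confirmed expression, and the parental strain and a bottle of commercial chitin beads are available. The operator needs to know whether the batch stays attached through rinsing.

Chitin beads can need partial chitinase digestion when a lectin grips only non-reducing chain ends, because too few ends may be reachable to hold a cell. This domain binds along the chains, so the intact surface already offers plenty of sites. Use the beads without digestion.

1. Wash the beads in binding medium to remove the storage solution.
2. Fluorescently stain both strains and mix each with beads at 3:1, cells to beads. The parent reveals background sticking.
3. Dilute 200 µL of each mixture with 1 mL medium, invert, and leave for two minutes to allow contact.
4. Invert, let the beads sink for ten seconds, and draw off the liquid, which carries most unbound yeast. Repeat the wash once.
5. Score attached/(attached + free) across about ten similar fields to average out uneven coverage. The score describes only cells remaining after washing, and yeast stuck only to each other are not attached.

Accept the batch if attachment clearly exceeds that of the parent. Otherwise, investigate domain folding and the medium.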